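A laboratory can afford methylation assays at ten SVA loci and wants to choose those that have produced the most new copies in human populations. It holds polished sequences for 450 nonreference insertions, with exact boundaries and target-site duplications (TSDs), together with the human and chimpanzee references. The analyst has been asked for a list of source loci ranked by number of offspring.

An offspring records its source when transcription runs beyond the parent's tail. The RNA gains the parent's downstream TSD, then any further flank, and integration encloses everything within a new TSD pair. Three consequences follow.

First, the inherited tag can end after the parental TSD, at roughly 9 bp. A 30 bp cutoff would demote parents that leave such tags. Retain all extra sequence, disregarding poly(A) and isolated substitutions. Narrow the parents by subfamily and shared variants, then require the tag to match directly after a parent's tail, beginning with its TSD.

Second, productive parents scatter identical tags, so demanding unique mapping can penalize the very loci being sought. Eliminate hits followed by poly(A) or sharing a TSD pair with an SVA. Seek the parent upstream of the remaining origin, whose sequence is usually present in chimpanzee.

Third, k bases compared with N parents yield about N/4^k accidental matches. A-rich tags yield more, so calibrate against unrelated SVA flanks.

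Rank sources with and without short tags. These counts are minimums, because untagged offspring remain unassigned.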